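A hurried reader of a blood analyser's report might decide that isolating white cells had enriched the monocytes. In fact, handling makes neutrophils discharge myeloperoxidase, the enzyme by which some instruments recognise them, and the paler ones are misfiled. A cell can test negative because the experiment has removed its evidence.

**Exercise**

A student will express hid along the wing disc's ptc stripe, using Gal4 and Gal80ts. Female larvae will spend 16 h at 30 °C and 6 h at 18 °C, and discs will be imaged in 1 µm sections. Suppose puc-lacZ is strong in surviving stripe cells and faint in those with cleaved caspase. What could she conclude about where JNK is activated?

**Solution**

She could conclude that survivors respond, but couldn't exclude the dying cells. They correspond to the pale neutrophils, puc-lacZ to the enzyme, and prolonged ablation to the handling. The resemblance is one of logic, since here the depletion probably comes from apoptosis. Taking faintness at face value would understate their response.

Which cells appear to activate JNK depends on the schedule. She should repeat with 6 h at 30 °C and 6 h at 18 °C, which shows the reporter in dying as well as surviving cells, and compare with shifted discs lacking hid. She mustn't skip recovery, because at the end of that short pulse caspases are active while puc-lacZ has hardly risen.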